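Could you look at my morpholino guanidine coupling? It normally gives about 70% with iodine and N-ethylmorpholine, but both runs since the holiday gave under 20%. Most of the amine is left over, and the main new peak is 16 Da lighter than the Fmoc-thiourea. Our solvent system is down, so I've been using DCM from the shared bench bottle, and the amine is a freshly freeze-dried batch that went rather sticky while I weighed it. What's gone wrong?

Water is almost certainly getting into the reaction. A peak 16 Da below the thiourea is the corresponding urea, with oxygen in place of sulfur. Your iodine is still generating the carbodiimide, but water is intercepting it and leaving the amine unused.

The sticky amine is my first suspect, with the bench DCM close behind. Freeze-dried solids can absorb moisture within minutes, and on a 0.1 mmol scale just 1.8 mg of water is a full equivalent. Coevaporate the amine three times with anhydrous acetonitrile, leave it under high vacuum overnight and backfill with nitrogen. Drying it in the tared reaction flask saves you from weighing it in air again.

Use a sealed bottle of anhydrous DCM, or stand some over freshly activated 3 Å sieves for at least a day. Choose amylene-stabilised solvent, since alcohol stabilisers can also trap the intermediate. Dry the N-ethylmorpholine too if it sat open over the holiday. Then repeat your usual conditions under nitrogen, adding the iodine last so the amine is already there when the carbodiimide forms.

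Also check what the amine was freeze-dried from. If the solution contained TFA or acetic acid, you probably have a hygroscopic salt, which couples slowly and gives water more time to compete. Fluorine NMR will show trifluoroacetate, and proton NMR will show acetate. Free-base it with a bicarbonate wash if it extracts well, or add an extra equivalent of N-ethylmorpholine per equivalent of acid.

I'd fix everything at once in a 10 to 20 mg trial and expect something close to your usual 70%. If the urea persists, run the same trial with an old batch of amine or with plain dry morpholine. Success there points to the new batch, while failure points to the solvent, base or glassware.

The urea won't re-enter the coupling under these conditions, so use fresh thiourea, but the leftover amine from both runs is worth recovering.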